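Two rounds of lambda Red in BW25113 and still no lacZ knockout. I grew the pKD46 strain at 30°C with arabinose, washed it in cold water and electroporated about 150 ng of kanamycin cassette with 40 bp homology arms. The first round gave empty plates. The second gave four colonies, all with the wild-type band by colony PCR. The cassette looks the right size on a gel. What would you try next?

Check your homology arms against the BW25113 genome first, because this strain is already lacZ negative. It carries ΔlacZ4787, a deletion with inserted rrnB terminators, so an arm designed from MG1655 may have nothing to recombine with. Map your screening primers too, since an internal product can look wild type. If you just need a Lac-negative strain, you already have one. Otherwise, redesign the arms or use MG1655, where IPTG and X-gal make knockouts easy to spot.

If both arms match, suspect weak competence or induction. Grow at 30°C with ampicillin and 10 mM L-arabinose to OD600 0.4 to 0.6, wash three times ice-cold, concentrate at least a hundredfold and use immediately. Electroporate 300 to 500 ng of desalted cassette, recover for two to three hours at 37°C, and plate half on 25 µg/mL kanamycin. Leave the rest on the bench overnight and plate it next morning.

Your four colonies could be template carryover, so digest the PCR product with DpnI and use a template that can't replicate in this host, such as pKD4 or pKD13. Restreak them and test with one flanking primer and one cassette primer.

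Next time, include an intact plasmid and a cassette known to work, such as one amplified with its flanks from a Keio mutant. Plasmid failure points to competence, while failure of both cassettes alone points to Red induction.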